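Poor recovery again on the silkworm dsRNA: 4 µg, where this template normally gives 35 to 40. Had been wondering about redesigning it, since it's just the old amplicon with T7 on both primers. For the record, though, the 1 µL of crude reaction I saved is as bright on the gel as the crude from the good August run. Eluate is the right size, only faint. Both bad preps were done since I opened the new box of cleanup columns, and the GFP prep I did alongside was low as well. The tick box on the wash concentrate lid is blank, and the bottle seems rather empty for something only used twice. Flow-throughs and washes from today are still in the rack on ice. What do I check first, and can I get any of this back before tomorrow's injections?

I'll check the wash concentrate first, because it almost certainly never got its ethanol and is stripping RNA off the columns. Transcription is fine, so no redesign.

1. I'll ask whether anyone added ethanol, compare the volume with the label, and run today's flow-throughs and washes on a gel. RNA in the washes fits missing ethanol, while RNA in the first flow-through points to binding conditions.
2. I'll precipitate the positive fractions, GFP separately, with 0.1 volume of 3 M sodium acetate, glycogen and one volume of isopropanol. After 30 minutes cold, I'll spin hard for 20, wash twice with 70% ethanol, dissolve in injection buffer, and check size and concentration.
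3. Most should come back, but I'll start an overnight transcription as insurance and make up a fresh wash bottle, ticked and dated.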